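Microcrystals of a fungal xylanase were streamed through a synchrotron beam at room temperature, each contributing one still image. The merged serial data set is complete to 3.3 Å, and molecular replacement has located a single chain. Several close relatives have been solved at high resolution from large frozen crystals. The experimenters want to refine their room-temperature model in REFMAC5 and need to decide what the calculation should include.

Merging stills yields the same quantity as rotating one crystal, namely an amplitude for each reflection. The number of reflections scales as 1/d³, so 3.3 Å data provide an eighth as many as 1.65 Å data for the same atoms. Refinement therefore leans on prior knowledge, minimising w × (X-ray misfit) + (restraint penalties).

Counting parameters suggests adding riding hydrogens, whose positions follow from their parent atoms. But they still alter the function being minimised, so costing no parameters does not guarantee harmlessness. In practice, REFMAC5 usually returns an R free about half a point higher with them at worse than 3 Å. This cannot be derived, as its cause is unknown. Set MAKE HYDROGEN NO, and use paired runs to check other versions or any benefit to clashes.

Sparse data also suggest fixing w low. However, resolution does not predict the best weight, and automatic weighting usually does better, so retain it.

The remaining information comes from relatives. Homologue restraints pull interatomic distances towards reference values, whereas jelly-body restraints resist changes from the current values. One moves the model and the other steadies it, which suggests using them in turn.

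1. Take homologues with at least 75% coverage and identity, ideally over 85% identity, and order them by summed global and local r.m.s.d.
2. Apply their ProSMART restraints alone for 40 cycles, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
3. Replace them with jelly-body restraints at sigma 0.01 for 20 further cycles.
4. Because the best reference is unknown, try the nearest one, two and three, the farthest one, two and three, and all. Include backbone hydrogen-bond and jelly-body-only runs.
5. Put geometry on the R free scale with c = (R free range)/(MolProbity percentile range), or zero if percentiles are equal. Minimise Q = R free + c × (best percentile − run percentile).

Selection makes the winning R free slightly optimistic, so confirm the improvement in Ramachandran statistics and difference maps.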